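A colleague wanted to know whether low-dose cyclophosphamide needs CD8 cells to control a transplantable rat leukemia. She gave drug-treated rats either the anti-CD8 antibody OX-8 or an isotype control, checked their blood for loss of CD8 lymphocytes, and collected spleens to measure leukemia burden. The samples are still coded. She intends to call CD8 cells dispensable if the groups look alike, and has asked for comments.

Similar burdens would not justify that conclusion yet. If the leukemia displays CD8, OX-8 could remove malignant cells along with protective ones, and the two effects could cancel. Neither the isotype nor the blood check rules this out.

She should first thaw the inoculated stock and stain it with OX-8, using Fc blocking, a viability dye, an isotype and normal rat splenocytes. Leukemia from untreated rats needs the same stain, with host lymphocytes gated out, since expression can shift in the animal. She should also compare antibody with isotype in rats given no drug.

If the leukemia is negative, depletion is a suitable test, and those added groups let her compare the drug's benefit under each antibody, provided all four groups run together. If it is positive, she should knock out CD8 in the line and repeat, after confirming that the edited cells grow normally, still respond to treatment and escape direct antibody action. Until direct action is excluded, equal or lower burdens with OX-8 leave the role of CD8 cells undetermined.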